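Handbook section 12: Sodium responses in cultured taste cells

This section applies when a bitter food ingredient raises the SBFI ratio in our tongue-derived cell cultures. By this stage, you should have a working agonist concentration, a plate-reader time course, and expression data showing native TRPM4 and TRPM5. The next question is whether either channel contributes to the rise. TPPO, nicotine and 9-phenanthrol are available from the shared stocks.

1. **Base the assignment on knockdown.** Silence each channel in separate cultures, beside mock and non-targeting controls. Simply adding a blocker can give the wrong answer. In the gastric line HGT-1, caffeine's sodium response largely depends on TRPM5, yet adding 500 μM TPPO about doubles it, because TPPO alone gives as much signal as 3 mM caffeine. Nicotine pulls resting sodium down in that line, while 9-phenanthrol overlaps SBFI's spectrum and resists washout.

2. **Verify silencing by qPCR.** An unchanged response means little if the transcript is still there. A reduction of around half can suffice.

3. **Give every group both vehicle and agonist.** Each needs its own baseline, since transfection may affect resting readings.

4. **Record at five-minute intervals and compare at 30 minutes.** Excite at 340 and 380 nm and collect at 500 nm. Use six wells per condition and at least four independent experiments, because responses may amount to a few percent.

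5. **Calculate from the ratios.** The response is R(agonist)/R(vehicle) − 1, and fractional inhibition is 1 − response(knockdown)/response(control). A repeatable loss implicates the channel.

6. **Titrate any blocker by itself first.** Evidence for the TPPO effect is limited to a high dose in one line, and taste cultures may differ. Good viability does not show that the baseline is stable. With a dose that leaves it unchanged, run vehicle, agonist, blocker and both, then compare both minus blocker with agonist minus vehicle. If every dose shifts it, use knockdown alone, since subtraction may fail to uncover inhibition.

7. **Confirm that the signal reflects sodium entry.** It should disappear in sodium-free buffer and be absent with a stimulus acting through another pathway. Add elemental mass spectrometry where possible, because a small fluorescence change can represent a much larger sodium change.

8. **Assay downstream function separately.** Outputs such as secretion may fall much less than the sodium signal does.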